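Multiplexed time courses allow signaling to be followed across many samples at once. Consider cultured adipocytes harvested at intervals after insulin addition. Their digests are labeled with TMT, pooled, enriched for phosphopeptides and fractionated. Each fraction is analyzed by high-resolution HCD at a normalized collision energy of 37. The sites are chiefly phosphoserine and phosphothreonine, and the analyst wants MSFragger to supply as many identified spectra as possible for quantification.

Take phosphate out of the variable modifications and search it solely as labile offsets, even for peptides with several phosphates. Specify 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, enabling delta mass localization and a fragment remainder of −18.01056. Because this energy strips most phosphates, an ordinary search seeks fragments that are scarce, and offsets recover nearly a third more matches. Their lead over a hybrid of both representations is a few percent with TMT and nearer 15% in unlabeled samples. Hybrids catch up only at gentler energies, around 25.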